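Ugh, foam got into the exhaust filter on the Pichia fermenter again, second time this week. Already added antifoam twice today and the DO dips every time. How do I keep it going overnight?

Swap the wet filter now, since it can block and pressurize the vessel. Fit a sterile 1 to 2 L catch bottle containing a little antifoam upstream, ideally followed by two filters in parallel, and check that the condenser is cold and the pressure relief is clear.

Too much gas flow is the likeliest driver, so cut the air by about a third and hold DO at 20 to 30% with oxygen enrichment. If feeding has taken the vessel above roughly two thirds full, draw off some broth too.

The DO dips are expected because antifoam merges bubbles and reduces oxygen transfer. Use smaller shots, starting around 0.02 to 0.05 mL/L, triggered by the foam probe with a couple of minutes between doses. Without a probe, try a timer every 30 to 60 minutes.

If you're feeding methanol, check for overfeeding, which can lyse cells and worsen foam. Pause the feed, and DO should jump within about a minute in a limited Mut+ culture. If it doesn't, wait for the rise and restart at a lower rate.

Watch it for an hour before leaving, with a feed cutoff set for DO staying below 15%. If foam still climbs or you have no oxygen, cut the feed by 30 to 50% overnight. If the new filter gets wet even then, don't leave it running unattended.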